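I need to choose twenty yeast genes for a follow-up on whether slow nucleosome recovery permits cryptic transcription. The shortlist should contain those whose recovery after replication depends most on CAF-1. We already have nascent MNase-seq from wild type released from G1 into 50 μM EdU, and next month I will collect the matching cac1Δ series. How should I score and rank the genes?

The ranking needs a different pair of datasets. In cac1Δ, your EdU conditions can provoke checkpoint activation and a badly impaired S phase, so top hits could reflect replication stress. Later sampling would not remove it. The evidence is qualitative, but you can compare flow cytometry and Rad53 phosphorylation with and without EdU.

Collect both strains afresh using an isotope shift, which leaves DNA chemistry intact. Grow them until uniformly heavy on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate. Hold in alpha factor for 90 minutes in heavy medium and 60 in light, then release into EdU-free light medium at 23°C. Fix across S phase, digest with MNase and resolve the purified DNA on CsCl gradients. Sequence the heavy-light (replicated) and heavy-heavy (unreplicated) fractions.

Check that replication spreads from origins similarly in both strains. For each well-covered gene, divide nucleosome peak-to-trough amplitude in heavy-light DNA by that in heavy-heavy DNA. Rank by the mutant's shortfall relative to wild type at matched DNA age, favouring genes that agree across replicates. Enrichment is only about 6-fold, so treat small differences cautiously.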